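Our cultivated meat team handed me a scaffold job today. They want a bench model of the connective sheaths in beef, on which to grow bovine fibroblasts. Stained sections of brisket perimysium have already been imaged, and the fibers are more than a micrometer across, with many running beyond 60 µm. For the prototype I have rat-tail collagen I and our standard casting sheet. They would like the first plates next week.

A rushed batch would present the cells with a fine mesh and pass it off as perimysium. Untreated collagen gives the smallest fibers, and I cannot count on chilling it to 4 °C to close the gap.

What I need is strong crowding by a fairly small polymer. Polyethylene glycol (PEG) of 8 kDa at 100% fractional volume occupancy favors long, thick bundles. I should resist buying a bigger PEG, since at the same occupancy the fibers become shorter and thinner, possibly because the solution is more viscous.

I will dissolve the PEG at about 400 mg/mL in PBS, blend it 1:1 with 2.25 mg/mL collagen at pH 7.5, allow an hour at 37 °C and wash twice in PBS. That dose assumes a 2.5 nm hydrodynamic radius, so I will also try somewhat more and less.

Support for this is narrow, so I will run identical ridge detection on gel reflectance images and the brisket images. I will also record stiffness, since bundling can raise it severalfold.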